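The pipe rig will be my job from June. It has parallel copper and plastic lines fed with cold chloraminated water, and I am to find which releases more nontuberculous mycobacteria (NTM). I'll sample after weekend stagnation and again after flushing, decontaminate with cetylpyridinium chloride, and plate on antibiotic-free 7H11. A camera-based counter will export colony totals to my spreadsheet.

The camera will count anything that grows, so I need to know what it is counting. In one chloraminated city supply, this treatment and agar give mostly NTM from low-count buildings, but less than a tenth of first-draw isolates from the heaviest-growing taps are confirmed by MALDI-TOF mass spectrometry. Whether a rig does likewise is unsettled. If mine does, I could blame the wrong material.

For each line, I'll acid-fast stain roughly 20 random colonies from stagnant samples and 20 from flushed ones, with a known NTM alongside. The stain marks mycobacteria and a few relatives, so even nearly uniform positives need a few NTM identifications before I accept the total.

Otherwise, I'll randomly pick at least 10% of each sample's colonies for MALDI-TOF, stain the unmatched ones, and sequence hsp65 from any that are acid-fast. Then I'll multiply each total by its own NTM share.

A small product won't mean that a line carries few NTM, since it covers only what I recover and identify. My spreadsheet gets four columns: raw count, adjusted count, unidentified picks and failed regrowths.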